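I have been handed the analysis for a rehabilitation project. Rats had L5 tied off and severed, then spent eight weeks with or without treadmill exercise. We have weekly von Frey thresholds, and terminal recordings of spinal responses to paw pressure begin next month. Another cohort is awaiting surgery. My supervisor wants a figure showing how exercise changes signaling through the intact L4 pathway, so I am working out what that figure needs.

Paw responses this long after surgery can travel through L5 as well as L4. Cut axons can sprout just above the ligature and detour around it into the sciatic nerve, conducting by two weeks and reaching the paw by three to four. If I label everything "L4," I could mistake a difference in regrowth for a change in intact fibers.

First I need the timing. Distance divided by 4 mm/day gives the earliest arrival, so 100 mm means about 25 days. Tracers can show connection by three weeks, which I will use as my boundary. Most of our time course lies beyond it.

The figure depends above all on interrupting that route. I will record baseline responses, free the stump, cut it and every new strand at the original injury site, and immediately record again. I need both measurements because re-cutting can remove nearly all spontaneous L5 firing, which might itself change dorsal horn excitability.

Before cutting, I will examine the ligature's ventral face under the dissecting microscope. Young regrowth is translucent and only whitens later, so a secure knot should not reassure me.

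At the very end, I will cut the L5 dorsal root centrally and work through most of it in 30–50 µm filaments, confirming that sciatic stimulation evokes nothing. The same destructive test, with skin probing added, in separate rats without a re-cut will tell me whether our surgery permits reconnection. I won't trust conduction velocity to identify fiber types while myelination is changing.

For the next cohort, I will inject DiI into the paw just after transection and look for labeled L5 ganglion cells at week eight. I will also fix one von Frey site in L4 territory, remembering that dermatomes overlap.

The existing thresholds cannot separate the routes or show that regrown fibers drive withdrawal. From week three onward, my legend will say that both populations may contribute.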